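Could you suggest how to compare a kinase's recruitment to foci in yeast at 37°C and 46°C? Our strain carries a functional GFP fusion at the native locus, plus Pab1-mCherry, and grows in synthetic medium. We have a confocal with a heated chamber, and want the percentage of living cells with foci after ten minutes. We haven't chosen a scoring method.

Comparing mild with severe stress raises the possibility that one set of assemblies survives handling better. Preparation can remove what is weakly held, as when prolonged detergent strips a protein from the rim of older Toxoplasma cysts and makes it seem to have moved. In yeast fractionation, a protein can likewise vanish from mild-heat pellets while Pab1 remains, probably through lability, so stability is mistaken for recruitment.

That requires breaking the cells, however, and yours will be alive and whole when measured. No crosslinking is needed. Take z-stacks at ten minutes with the chamber at temperature, using identical exposures for both treatments and an unstressed control. Apply one detection threshold throughout, score a hundred or so cells in each of three independent cultures, and compare the percentages directly.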